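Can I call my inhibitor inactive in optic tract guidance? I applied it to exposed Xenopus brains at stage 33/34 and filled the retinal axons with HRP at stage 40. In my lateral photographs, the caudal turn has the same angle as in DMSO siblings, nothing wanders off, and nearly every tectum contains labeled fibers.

An HRP fill superimposes many axons, and only those that get through supply the angle and tectal label. Many others could have stopped at the turn, leaving a thinner tract beyond it.

Before deciding, code your photographs and measure every well-filled brain, including the innervated ones. Divide the greatest tract width beyond the mid-diencephalic turn by the width at the turn, measuring perpendicular to the tract. Expect controls near 1. A lower ratio in treated siblings, with real narrowing and endings at the turn, points to a partial stall.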